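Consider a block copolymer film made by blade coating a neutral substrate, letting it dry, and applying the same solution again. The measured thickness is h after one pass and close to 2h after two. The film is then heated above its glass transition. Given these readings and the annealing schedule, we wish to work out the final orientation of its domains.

Additive thickness implies that the first coat survives. Ordering moves chains about one domain spacing, d, taking roughly d²/D for diffusivity D. Mixing the coats takes roughly h²/D. When h exceeds d, ordering should finish first, and the resulting domains slow mixing further. A single 2h coat is therefore an unreliable guide, even after long heating.

Instead, anneal a film of thickness h and ask how two such layers would join. Vertical cylinders should register and fuse. This argument is approximate, so compare cross-sections of double and single coats at 2h.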